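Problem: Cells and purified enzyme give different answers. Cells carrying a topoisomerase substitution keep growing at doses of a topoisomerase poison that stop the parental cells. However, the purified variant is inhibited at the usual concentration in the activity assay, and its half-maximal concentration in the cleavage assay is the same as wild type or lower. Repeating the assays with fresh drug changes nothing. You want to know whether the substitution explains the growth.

Likely cause: Maximal cleavage may have collapsed. Each midpoint refers to that enzyme's own maximum, and catalysis can be inhibited with few breaks trapped, so these readings cannot establish sensitivity.

Remedy: Titrate equal amounts of active enzyme to saturation on equal amounts of DNA. Plot cleaved product as a percentage of input, without rescaling. Subtract each enzyme's no-drug value from its plateau, then divide the variant's result by wild type's across replicates. A markedly reduced ratio supports resistance, however low the midpoint. No cutoff is validated, so describe modest reductions as partial responses.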